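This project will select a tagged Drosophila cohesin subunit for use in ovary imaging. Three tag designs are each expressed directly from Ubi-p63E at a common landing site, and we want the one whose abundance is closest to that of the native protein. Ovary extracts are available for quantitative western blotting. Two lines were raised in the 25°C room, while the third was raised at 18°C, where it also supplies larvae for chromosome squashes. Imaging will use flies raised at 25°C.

Band intensity from a Ubi-p63E transgene can reflect rearing temperature as well as construct design, with more protein at 18°C than at 25°C. This runs against the familiar GAL4/UAS pattern. Ranking the existing extracts could thus blame the third tag for an excess caused by its incubator. The precedent extends only to the MSL1 and MSL2 pair at 86Fb, so an effect on cohesin remains something to test.

The ranking will use fresh ovaries from age-matched females, all raised at 25°C with the same number of transgene copies. Blots will include nontransgenic ovaries and a twofold dilution ladder, and will be probed for the subunit, its partners and a loading control.

Parallel cultures at 18°C will provide R = (subunit/control at 18°C) / (subunit/control at 25°C). We will infer a cold-associated increase if the confidence interval for log R over independent rearings lies above zero.

Before any squash result is cited in favor of a tag, we will repeat this measurement in salivary glands and confirm the localization at 25°C, since surplus protein could disguise impaired binding.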